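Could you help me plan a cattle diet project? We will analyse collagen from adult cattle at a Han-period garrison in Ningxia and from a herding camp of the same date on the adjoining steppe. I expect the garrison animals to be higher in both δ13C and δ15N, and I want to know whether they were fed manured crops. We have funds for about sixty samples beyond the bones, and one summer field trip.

Spend those extra samples on wild forage. Annual C4 herbs in this dry region average roughly 2‰ higher in leaf δ15N than biennial and perennial C3 herbs, so garrison cattle eating more weeds could show your expected pattern without any manuring. Labs disagree on this gap, which makes a local check essential.

1. At five unmanured locations, collect the main C3 and C4 forage species growing together, because differences between locations can exceed the gap. Measure both isotopes and nitrogen concentration.

2. Average the within-location C4 minus C3 δ15N differences to get D, weighting species by the nitrogen they probably supplied.

3. Estimate each herd's C4 fraction, f, from collagen δ13C. Convert it to a nitrogen share, p = f × N4 / (f × N4 + (1 − f) × N3), using the C4 and C3 nitrogen concentrations.

4. Subtract D × (p_garrison − p_camp) from the garrison-minus-camp δ15N difference, propagating uncertainty in plants, diets and herd means.

If nothing distinguishable from zero remains, report that wild forage can explain the contrast. If a clear excess remains, seek field evidence to separate manuring from dunged pasture, baseline differences and physiology.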